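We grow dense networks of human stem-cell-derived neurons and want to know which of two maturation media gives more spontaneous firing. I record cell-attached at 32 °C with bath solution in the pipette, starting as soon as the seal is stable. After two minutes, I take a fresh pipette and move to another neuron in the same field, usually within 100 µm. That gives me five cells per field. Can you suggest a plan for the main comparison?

Every one of your recordings begins seconds after a seal and only minutes after another one next door. In rat cortical cultures, the mechanical disturbance of approaching and sealing sends a calcium wave across hundreds of micrometers, leaving the neighbors that respond easier to excite for several minutes. A bath-filled pipette does this too, and normal input resistance would not exclude it. If your media alter coupling between cells, unequal responses could pass for unequal maturation.

Use the gentlest pressure that keeps the tip clear, release it, seal, and hold for 10 minutes before counting spikes. Treat 5 minutes as the floor. Begin timing again whenever a pipette approaches, even unsuccessfully. Apply the same delay to both media, and leave that interval out of the reported rate, even if you get fewer cells per day.

The effect is not established for human neurons or warm baths, and delaying the sealed cell's own count is a precaution. Check it in each medium by plotting spikes per minute from sealing onward. Also hold a few recovered neighbors in whole-cell mode, testing threshold and gain before an approach and 2, 5 and 10 minutes afterward. Analyze those that slowly depolarized separately, and adopt a delay by which they have recovered and spike rates have leveled off.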